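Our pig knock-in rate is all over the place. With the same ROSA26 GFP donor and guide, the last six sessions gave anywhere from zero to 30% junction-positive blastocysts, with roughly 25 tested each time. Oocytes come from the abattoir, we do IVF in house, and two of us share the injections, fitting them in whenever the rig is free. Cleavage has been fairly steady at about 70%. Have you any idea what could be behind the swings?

I'd look first at injection time after insemination, since you inject whenever the rig is free. Knock-in depends on S and G2 phase repair, so a few hours could shift it without affecting cleavage.

Some of the swing is also sampling. At a true rate of 15%, batches of 25 will routinely give one to seven positives, nearly your whole range. Compare your six sessions by timing, operator and ovary batch, but treat any pattern as a lead.

- To test timing, split one batch between about 6 and 16 hours after insemination, then book the rig for the better window.
- Operators may deliver different volumes, so each inject half of both groups, with matched needles and pressures.
- Oocyte quality and polyspermy vary, and abnormal pig embryos still cleave. Use one frozen ejaculate, record maturation and blastocyst rates, and stain 20 zygotes for pronuclei.
- Reagents and PCR can drift. Use single-use aliquots and freshly assembled mix, and amplify a control locus so failed lysis isn't scored as negative. Check both junctions with primers outside the arms.

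Repeat the split over three batches, aiming for 75 to 100 blastocysts per time, enough to reveal a large effect. If neither timing nor operator matters and the controls hold, plan around your pooled rate and stop judging individual sessions.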